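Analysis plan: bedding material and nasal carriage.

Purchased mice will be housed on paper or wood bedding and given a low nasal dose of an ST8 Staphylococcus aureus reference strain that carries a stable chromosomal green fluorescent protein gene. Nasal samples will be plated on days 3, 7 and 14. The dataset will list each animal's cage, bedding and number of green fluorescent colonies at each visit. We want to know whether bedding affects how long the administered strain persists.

We will score a mouse as carrying the administered strain whenever its sample yields green fluorescent colonies, and calculate burden directly from those counts. Bedding groups will be compared over time, allowing for cage and repeated sampling.

Attribution becomes doubtful when it rests on species and sequence type alone, because purchased mice can harbor their own ST8 S. aureus and remain culture-positive after inoculation fails. Here, every counted colony displays a marker that residents lack. Its origin is therefore established, and the comparison will proceed without further strain typing.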